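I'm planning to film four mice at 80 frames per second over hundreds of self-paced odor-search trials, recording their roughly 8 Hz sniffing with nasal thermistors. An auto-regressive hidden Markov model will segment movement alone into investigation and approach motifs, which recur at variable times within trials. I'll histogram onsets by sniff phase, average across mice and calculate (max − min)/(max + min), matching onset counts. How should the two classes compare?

The obvious reading is that the class more tightly tied to breathing will have the larger index. I'd expect that to be investigation, since it involves sampling with the nose, although that is the hypothesis you're testing. Matching onset counts makes the comparison fair, because sparse histograms inflate this index.

Could a shared trial time course fake the effect? Mice might speed up their sniffing and start investigating at about the same stage of every trial. But to produce a phase preference, both the breaths and the onsets would have to repeat relative to trial start to within a fraction of a 125 ms cycle. Your trials are self-paced, the motifs recur at variable times, and sniff phase drifts within a few cycles, so slow shared trends will wash out across phases. The model also never sees the breathing signal, and you have about ten frames per sniff to resolve a peak.

The straightforward reading therefore holds. A consistently higher index for investigation would mean its onsets are more strongly locked to sniffing than approach onsets are.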